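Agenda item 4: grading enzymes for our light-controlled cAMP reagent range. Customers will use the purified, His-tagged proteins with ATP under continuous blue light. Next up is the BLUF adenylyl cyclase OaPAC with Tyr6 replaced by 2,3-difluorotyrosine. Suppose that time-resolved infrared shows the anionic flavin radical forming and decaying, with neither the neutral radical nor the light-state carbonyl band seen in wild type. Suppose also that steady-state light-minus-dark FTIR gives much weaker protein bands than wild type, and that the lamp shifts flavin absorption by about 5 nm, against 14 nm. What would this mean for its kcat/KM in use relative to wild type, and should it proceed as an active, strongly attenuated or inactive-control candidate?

The spectra and the customer's assay observe different things. Time-resolved infrared follows the majority of molecules just after one flash, while cAMP production reflects repeated excitation with ATP present. Fluorination lowers the pKa of Tyr6 and alters its redox potential, so changed proton-coupled electron transfer is expected. However, a neutral radical that decays faster than it forms never accumulates, and a small light-state yield can fall below detection. Neither missing band establishes a blocked pathway.

The steady-state results show that the lamp does produce a changed state. Free flavin or photodamage could contribute to difference spectra, but would mainly cause bleaching, whereas a red shift accompanied by protein bands suggests rearranged hydrogen bonding. An inactive-control grade is therefore poorly supported.

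Strong attenuation is the more tempting reading, since all three measurements are diminished. Yet they share a limitation: none measures catalysis, and their agreement may reflect a single change around the flavin. The ratio of 5 to 14 nm is not an active fraction, because the substituted tyrosine can alter the spectra of both states. Weak FTIR bands can reflect faster dark recovery or incomplete conversion in a concentrated sample without substrate. The activating motion in OaPAC is also small, so band amplitude need not track output. Even read literally as occupancy, the shift implies only about a threefold loss.

Finally, the substitution lies far from the cyclase site, giving little reason for ATP recognition or chemistry to change once the enzyme is switched on. Contaminating tyrosine-containing protein could mimic a residual response, but a trace would not shift the whole absorption band by 5 nm.

Advance the variant as an active candidate. Its kcat/KM under continuous blue light is forecast to be comparable to wild type, within roughly two- to threefold. Confidence is moderate because the evidence is spectroscopic, so measure light and dark ATP kinetics alongside wild type before printing a specification.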